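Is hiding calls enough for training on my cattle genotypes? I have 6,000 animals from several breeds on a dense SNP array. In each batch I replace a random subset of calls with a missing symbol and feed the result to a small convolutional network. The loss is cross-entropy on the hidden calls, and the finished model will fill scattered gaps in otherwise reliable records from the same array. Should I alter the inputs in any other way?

Hiding calls is enough here. Masking alone becomes a problem when a contrastive encoder learns population structure by matching two views of one animal. Exact surviving calls may let it match fingerprints, and unflagged allele flips work much better there.

Your loss scores the hidden genotypes themselves, so there is no view matching to shortcut. Masking reproduces the actual job, and accurate neighboring markers supply the linkage information it needs. Keep masking at rates covering your real missingness, and check predictions on hidden calls in animals excluded from training.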